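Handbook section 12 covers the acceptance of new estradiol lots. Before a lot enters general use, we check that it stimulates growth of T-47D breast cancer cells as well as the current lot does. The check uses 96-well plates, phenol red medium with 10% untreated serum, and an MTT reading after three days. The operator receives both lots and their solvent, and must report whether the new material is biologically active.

1. Seed 1,000 cells in 100 µL per well and leave overnight. Sparse cultures accumulate less of the secreted material that suppresses the estradiol response.
2. Prepare a dilution series of each lot in fresh, warm medium, keeping solvent equal throughout. For 1 nM, put 5 µL of 1 µM stock into 5 mL.
3. Empty a few wells at a time, so none dries, and run 100 µL of treatment down each wall.
4. Repeat this complete replacement every 24 hours, including vehicle wells. This is the critical step, because conditioned medium can make good hormone look inactive. Additional hormone or volume does not remove it.
5. Report (treated − blank)/(vehicle − blank) and confirm with counts, since MTT measures metabolism.
6. If both lots appear inactive, check density and feeding records before blaming saturation. The serum provides only about 7 pM estradiol, and the dye contributes little.

This plate format is an adaptation of limited evidence. Before first use, test daily replacement against unchanged wells at two densities, reading midway and at the end.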